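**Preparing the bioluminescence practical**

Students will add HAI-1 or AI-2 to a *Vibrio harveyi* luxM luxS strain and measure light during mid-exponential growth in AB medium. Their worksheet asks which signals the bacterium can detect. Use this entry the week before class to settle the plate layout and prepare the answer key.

A hasty key could say that these cells cannot detect HAI-1. In one strain at least, HAI-1 alone is about a thousandfold weaker than AI-2, yet roughly doubles light from low AI-2.

1. Rehearse with three overnights diluted 1:100, because labs obtain differing results.
2. Compare vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and both, because the mixture can expose overlooked activity.
3. Read light per OD600 at the class's scheduled time, since timing may matter.
4. If the mixture outshines AI-2, include it in class and mark both signals as detected.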